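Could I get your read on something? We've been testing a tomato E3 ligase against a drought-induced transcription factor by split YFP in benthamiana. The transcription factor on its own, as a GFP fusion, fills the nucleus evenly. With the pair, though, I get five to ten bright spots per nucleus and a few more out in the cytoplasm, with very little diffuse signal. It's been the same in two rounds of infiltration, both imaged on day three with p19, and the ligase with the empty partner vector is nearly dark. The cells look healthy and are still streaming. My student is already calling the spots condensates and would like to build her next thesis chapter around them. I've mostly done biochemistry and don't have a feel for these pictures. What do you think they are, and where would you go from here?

My bet is overexpression aggregates, locked together by split YFP, which is essentially irreversible. Day three with p19 and the cytoplasmic spots both fit. Some E3 ligases do form real nuclear bodies, but these pictures can't establish that, and empty vector is a weak control.

Before she commits a chapter, I would do the following:

- Coexpress ordinary GFP and mCherry fusions, and image each alone, since the ligase may form spots itself.
- Drop p19, use an OD600 near 0.1, and image at 36 to 48 hours.
- Photobleach those spots and watch for fusion. Rapid recovery and merging support condensates.
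- Verify binding by co-immunoprecipitation, using an inactive ligase to preserve the substrate.

If dynamic spots persist at low expression, pursue them in tomato under native promoters.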